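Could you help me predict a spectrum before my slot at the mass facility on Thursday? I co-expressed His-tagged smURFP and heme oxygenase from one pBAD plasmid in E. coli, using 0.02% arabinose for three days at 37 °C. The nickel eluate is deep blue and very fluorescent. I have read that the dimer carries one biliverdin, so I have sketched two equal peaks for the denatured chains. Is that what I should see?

Expect roughly four empty chains per loaded chain, the latter 583 Da heavier. Loading depends on expression level, and your induction probably makes protein faster than cells supply biliverdin. Both sites in a dimer can fill. Grow a parallel culture at 0.002% arabinose, where most chains should be loaded. To approach saturation, incubate that purified protein with tenfold excess biliverdin for 24 hours at 37 °C, then repurify. These expectations rest on few preparations, so check each of yours by calculating the loaded fraction, holo/(apo + holo), from the deconvoluted intensities.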